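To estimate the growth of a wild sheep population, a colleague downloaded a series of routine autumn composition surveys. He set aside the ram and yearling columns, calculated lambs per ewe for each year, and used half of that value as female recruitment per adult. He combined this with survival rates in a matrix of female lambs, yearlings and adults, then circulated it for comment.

A survey's ewe total often contains yearlings of both sexes, in a proportion that is unknown and changes from count to count. Setting aside the yearling columns removes only those that were recognized. The rest depress his ratio, so his adults produce too few lambs.

Two changes are needed together. He should first define R as lambs divided by the sum of ewes and all yearlings, making the labels irrelevant. He should then undo that dilution by calculating female lambs as 0.5 × R × (adult females + twice the yearling females) at the same census. These nonbreeders count once for themselves and once for their unmodeled male counterparts.

In the top row, each entry becomes half of next autumn's R times that stage's survival. Only the lamb entry is doubled, since those animals will then be yearlings.

This presumes that surveys encounter the yearling sexes equally, and it leaves undetected lambs uncorrected. Evidence for the mislabeling is mostly indirect, so he should check whether, with comparable coverage, yearling females often fall below half the prior year's lambs times their survival.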